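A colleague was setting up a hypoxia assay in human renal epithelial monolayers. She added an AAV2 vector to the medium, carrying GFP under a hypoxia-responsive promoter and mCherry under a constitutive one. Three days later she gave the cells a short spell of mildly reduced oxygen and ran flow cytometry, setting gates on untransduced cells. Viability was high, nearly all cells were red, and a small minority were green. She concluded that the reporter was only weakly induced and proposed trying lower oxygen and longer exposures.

Go ahead with the oxygen and exposure series, and keep the present vector. Sparse GFP in human kidney cultures would point to the capsid if few cells showed any sign of transduction. That is a real risk when AAV2 or AAV9 is added to the medium, and the remedy then is to compare it with AAV6 before changing anything else. Here, however, nearly every cell expresses mCherry from the very vector that carries the GFP. Delivery has worked, and another capsid would have almost no additional cells to reach.

She should hold the vector dose constant and test several oxygen levels for several durations. Each run needs untransduced cells, transduced cells in normal oxygen and a positive control treated with a hypoxia mimetic. Because GFP needs oxygen to mature, all samples should get the same recovery period in air before reading. She can then measure GFP among live, single, mCherry-positive cells and choose the mildest condition that separates clearly from baseline while preserving viability. If the positive control also stays dim, she should examine the reporter construct.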